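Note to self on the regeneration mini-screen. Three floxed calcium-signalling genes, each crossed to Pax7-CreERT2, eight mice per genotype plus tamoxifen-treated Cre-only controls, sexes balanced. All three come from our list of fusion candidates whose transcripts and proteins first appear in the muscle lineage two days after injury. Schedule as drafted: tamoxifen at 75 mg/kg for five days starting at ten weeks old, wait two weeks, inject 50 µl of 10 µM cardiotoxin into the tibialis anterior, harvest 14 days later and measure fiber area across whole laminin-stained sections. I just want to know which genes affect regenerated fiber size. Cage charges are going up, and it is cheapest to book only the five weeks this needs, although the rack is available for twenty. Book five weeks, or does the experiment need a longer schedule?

Tamoxifen first has to reach satellite cells and delete the floxed alleles, and five daily doses at 75 mg/kg is a conventional regimen for that. Some cells may escape, but waiting longer would not remove them. The drug and its metabolites should largely clear in two weeks, and any lingering effect of tamoxifen or Cre is shared by the treated Cre-only controls.

The strongest reason for a longer wait would be protein made before deletion. Quiescent satellite cells rarely divide, so a stable protein can outlast its gene and support early regeneration, giving a false negative. Here, however, both transcripts and proteins first appear two days after injury. There is no existing pool to decay, and the genes will have been deleted more than two weeks before they are first needed. For the same reason, deletion is unlikely to disturb the resting cells during the wait.

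After cardiotoxin, the cells proliferate and fuse. Unrecombined cells could then contribute nuclei to the same fibers as mutant cells and partly mask a defect. That is a risk when interpreting a negative result, but it depends on deletion efficiency, which extra cage time would not improve. By day 14, most fusion is complete and regenerated fibers are readily measured by laminin outline. A later harvest would distinguish delayed from permanently impaired growth, but that goes beyond asking which genes affect fiber size, and catch-up growth could hide a real hit.

With tamoxifen on days 1 to 5, injury falls on day 19 and harvest on day 33, inside the 35 days. Book five weeks, with high confidence that a longer schedule is unnecessary for this question. At harvest, sort satellite cells from uninjured hindlimb muscle and freeze them, so that deletion can be confirmed for any gene that shows no effect.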